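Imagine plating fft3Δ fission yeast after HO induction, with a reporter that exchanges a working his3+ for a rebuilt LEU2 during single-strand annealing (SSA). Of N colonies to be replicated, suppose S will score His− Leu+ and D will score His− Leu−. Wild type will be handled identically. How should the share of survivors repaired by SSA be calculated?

A colony enters S only if it has undergone SSA and also grows on the leucine-free replica. Colonies that undergo SSA but fail to grow have lost his3+ too, so they enter D. Calling their number X, the SSA total is S + X.

Using S/N sets X to zero. In this mutant, however, X is most or all of D, so crediting D to end joining turns a growth failure into an apparent change of pathway.

The replicas cannot supply X, but DNA can. Purify n double negatives, with n between 10 and 20 per strain, from the nonselective plate. Sequence LEU2 and the cut site beside parental and Leu+ controls. Let k clones show rebuilt LEU2 without the intervening DNA, giving f = k/n. The remainder count as end joining only where that junction is seen.

We now assume that the sampled clones represent all of D. Then X is approximately fD, and the SSA share is (S + fD)/N.

Carry the binomial limits of f through this expression, correct for uninduced background, and compare the strains on the resulting values.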